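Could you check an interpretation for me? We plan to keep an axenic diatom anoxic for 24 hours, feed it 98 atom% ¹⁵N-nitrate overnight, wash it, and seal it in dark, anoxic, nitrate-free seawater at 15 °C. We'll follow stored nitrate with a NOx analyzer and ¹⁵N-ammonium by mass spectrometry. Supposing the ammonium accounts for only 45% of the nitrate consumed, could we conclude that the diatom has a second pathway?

Most readers would first suspect bacteria of taking the rest, but your culture is axenic. My concern is that you are adding label to a reservoir that may not be empty. Whatever remains inside dilutes the new material, and both are then consumed together. If you count all that disappears but only the labeled part of what appears, the books cannot balance.

Your reservoir is the cells' nitrate store, which some diatoms take more than two days to exhaust, and which washing doesn't touch. The analyzer sees both isotopes, while your ammonium assay counts only one. Your yield would come out low, and you could spend months seeking a pathway that doesn't exist.

Even after starvation and nearly pure tracer, a store can be only about half labeled, so the gap may just be unlabeled ammonium. Take at least three replicates of washed cells at time zero, extract them by repeated freezing and thawing, and correct for nitrate in adhering water. Measure ¹⁵N-nitrate and total nitrate in the same extracts, and call their ratio f. Then divide the gain in excess ¹⁵N-ammonium by f times the fall in stored nitrate. If f is 0.5, your 45% becomes 90%. Consider another pathway only if the remainder exceeds your uncertainty, including that in f.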